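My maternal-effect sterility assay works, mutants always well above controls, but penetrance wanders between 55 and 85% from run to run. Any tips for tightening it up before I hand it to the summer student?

My first bet is temperature, since many maternal-effect sterile phenotypes shift noticeably over a degree or two. The assay itself sounds healthy, so this is mostly a matter of fixing a few variables. Assuming these are worms, I'd work in this order:

- Keep all plates on one shelf, away from the door, with a temperature logger in the box. Equilibrate plates beforehand, limit bench time, and raise the mothers at the assay temperature too.
- Standardize maternal age, because early and late progeny can differ. Pick L4s, wait 24 hours, and collect eggs for four to six hours.
- Always use the same generation, ideally first-generation homozygous mothers from a balanced stock that has been clean and well fed for three generations.
- Score at a fixed stage against a written definition, such as no embryos in the uterus 24 to 48 hours after L4. Score the whole cohort and recheck slow growers, since picking the biggest animals biases the result.
- Use one batch of plates per run, with lawns of consistent age.

Check your numbers as well. At 70% penetrance, 30 animals will give roughly 55 to 85% from sampling alone, so if that is your scale, increase it first. Aim for 150 to 200 per genotype from eight to ten separately plated mothers.

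The quickest diagnostic is one run with the same mothers laying on successive days and each collection split between two shelves. A shelf difference points to temperature, a day difference to age, and wide scatter among mothers means you need more mothers. If some drift remains, accept it and compare everything with the reference mutant and control in the same run.

For the handover, make a one-page protocol with photographs of fertile, sterile and borderline animals, then both score the same 50 worms blind. Single any you disagree on and see whether they produce progeny.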